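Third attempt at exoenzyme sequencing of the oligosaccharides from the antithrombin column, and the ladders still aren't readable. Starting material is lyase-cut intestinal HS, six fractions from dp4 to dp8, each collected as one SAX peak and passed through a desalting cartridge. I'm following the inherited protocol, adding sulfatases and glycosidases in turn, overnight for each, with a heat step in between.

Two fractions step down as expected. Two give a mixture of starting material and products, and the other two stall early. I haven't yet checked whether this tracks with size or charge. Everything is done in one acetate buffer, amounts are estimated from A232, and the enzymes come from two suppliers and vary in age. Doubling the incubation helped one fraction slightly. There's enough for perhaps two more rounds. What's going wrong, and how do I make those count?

My best bet is that the stalls are residues your enzymes can't handle, while the mixed ladders are coeluting isomers or incomplete reactions. Two good ladders argue against a general protocol failure.

1. The end may be blocked. Lyase products need the unsaturated glycuronidase, preceded by its 2-O-sulfatase where appropriate. Sulfamidase leaves a free amine that must be N-acetylated before N-acetylglucosaminidase works. Antithrombin selection also enriches 3-O-sulfated glucosamine, which standard panels can't get past. Add any missing step, and don't assign a sulfate from resistance alone. In particular, 3-O-sulfated tetrasaccharides often resist glycuronidase partly or completely even without a terminal 2-O-sulfate. If a dp4 stalls there, assign that position with the 2-O-sulfatase alone: loss of 80 Da with a retention shift means sulfated, and no change with active enzyme probably means unsulfated.

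2. One SAX peak may contain several compounds. If conversion plateaus despite fresh enzyme, repurify by ion-pair reversed phase.

3. The reactions may be underpowered. The bacterial enzymes generally prefer pH 6 to 7.5 and the lysosomal ones pH 4 to 5.5, so use each supplier's buffer and replace weak stocks. Residual salt, phosphate or sulfate calls for another desalting.

4. Heating may be damaging 3-O-sulfated reducing ends, especially above neutral pH. Remove enzymes with a rinsed 10 kDa filter instead, after checking recovery.

Before spending a round, run LC-MS on a little of each fraction and any leftover stalled reactions. List size, sulfate count and the step that failed, since a shared step points to one enzyme or structural block. Test that enzyme on a known substrate.

Use the first round on small aliquots of one good, one partial and one stalled fraction, spiking a known substrate in at the troublesome step. If the spike survives, fix the enzyme or conditions. If only the spike converts, the obstacle is structural. If the spike finishes and the sample plateaus partway despite fresh enzyme, suspect a mixture. Follow the steps by MS, because A232 disappears with the unsaturated residue.

Save the last round for fractions you've fixed. For those still blocked, switch to heparinase II mapping with MS/MS, where resistant tetrasaccharides help locate the 3-O-sulfate.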